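Would another source give the same number? A bacterial gene can seem to become more active with faster growth in one dataset and less active in another. Noise or differing culture conditions may be responsible, but either dataset alone conceals the disagreement.

A faintly expressed gene's link to cancer survival can also change when the same patients' sequencing data are processed differently, possibly because scarce reads are allocated differently. In each case, the quoted uncertainty covers only the source selected.

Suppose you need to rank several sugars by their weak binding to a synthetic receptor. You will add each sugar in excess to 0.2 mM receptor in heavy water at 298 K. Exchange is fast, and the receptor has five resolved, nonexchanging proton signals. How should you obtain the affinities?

Each signal is a separate source. Proton choice can overturn amino acid–nucleotide rankings, so suspect that one signal could suggest a false sugar preference too. As with the bacterial datasets, combining sources may help, but here that means fitting curves jointly, after checking them.

1. Fit each proton alone, and plot log Kd against its largest shift.
2. Flag small or nearly linear shifts, which often produce extreme values. Never average unfiltered constants.
3. If large, saturating shifts agree, rank by a shared Kd and show the spread. Otherwise, check pH and referencing, and report persistent conflicts proton by proton.
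4. Repeat the ranking without each proton, labelling any order that changes as probe-dependent.
5. Confirm important preferences with another technique.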